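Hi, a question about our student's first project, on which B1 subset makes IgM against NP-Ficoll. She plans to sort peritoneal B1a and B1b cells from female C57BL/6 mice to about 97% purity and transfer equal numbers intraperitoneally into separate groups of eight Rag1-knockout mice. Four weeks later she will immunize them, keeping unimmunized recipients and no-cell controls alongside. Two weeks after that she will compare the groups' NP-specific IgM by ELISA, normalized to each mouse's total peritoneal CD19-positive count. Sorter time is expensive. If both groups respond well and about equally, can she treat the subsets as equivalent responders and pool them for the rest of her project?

The inference requires that the IgM in each group comes from the subset named on the tube, and that equal readings mean equal responsiveness.

Natural IgM can bind NP-coated plates, but the unimmunized recipients measure that background, and the no-cell controls cover the host. Sorting antibodies can signal or promote clearance, but they should be gone well before immunization at four weeks.

The Rag1-knockout host is harder to dismiss. Besides removing endogenous antibody, it provides empty niches in which transferred B1 cells expand. At 97% purity, every 100,000 cells include about 3,000 others, plausibly many from the neighboring subset because CD5 separates the two imperfectly. These have four weeks to expand, after which NP-Ficoll selectively amplifies whichever rare clones recognize it. If B1b cells are the main responders, as is often found for this class of antigen, a B1b minority could supply much of the antibody in the B1a group, though labs differ on whether B1a recipients end up with both subsets and respond as strongly as B1b recipients. Titers need not remain proportional to input, particularly if the response approaches a plateau by two weeks. None of the planned controls distinguishes this from a true B1a response.

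The normalization cannot resolve it, because CD19 counts both subsets. Immunization also draws responding B1 cells out of the peritoneum, and much of the secretion occurs in the spleen. Dividing by the cells left behind could therefore make unequal responses look equal. Eight mice per group improve precision without removing either bias.

Equal titers would thus show that both preparations can reconstitute a response, while leaving a substantial risk that one subset produced it in both. She should not pool on that result. The informative addition is a group receiving B1a cells spiked with about 3% congenically marked B1b cells, ideally of a different IgM allotype so that the ELISA identifies the source, together with the reciprocal mixture. The subsets should stay separate unless each proves to make a comparable share of antibody for its numbers.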